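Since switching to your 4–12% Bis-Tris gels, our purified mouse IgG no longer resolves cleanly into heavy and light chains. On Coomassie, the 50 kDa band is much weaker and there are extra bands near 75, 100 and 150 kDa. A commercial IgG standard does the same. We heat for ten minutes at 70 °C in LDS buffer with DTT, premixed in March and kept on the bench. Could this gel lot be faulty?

The likeliest culprit is your DTT. It oxidises in solution over days to weeks at room temperature, and your bands fit partly reduced IgG: 150 kDa is intact antibody, 100 kDa is two heavy chains, and 75 kDa is one heavy plus one light. A faulty gel lot would be unlikely to produce that pattern.

Discard the premix and add fresh DTT to 50 mM final in 1× LDS just before heating. Ten minutes at 70 °C is fine, then load promptly. Keep 1 M DTT in single-use aliquots at −20 °C.

The switch could also contribute through reoxidation during the run, because DTT does not travel with the proteins at the near-neutral pH of Bis-Tris gels. Add the manufacturer's antioxidant to the upper buffer chamber just before running, typically 0.5 mL per 200 mL, or use 5 mM fresh sodium bisulfite.

To confirm, run your IgG standard in the old premix and with fresh DTT on the same gel, leaving a couple of lanes between them because reductant diffuses sideways. Clean 50 and 25 kDa bands with fresh DTT clear the gel lot. If larger bands persist with fresh DTT and antioxidant, try new LDS buffer and five minutes at 85 °C. If that fails too, compare another lot and send technical support the lot number and gel image.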